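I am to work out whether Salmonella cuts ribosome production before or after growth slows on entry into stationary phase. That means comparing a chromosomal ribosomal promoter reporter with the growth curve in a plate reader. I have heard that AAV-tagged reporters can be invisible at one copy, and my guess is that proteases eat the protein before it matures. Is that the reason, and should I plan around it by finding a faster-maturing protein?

My guess is possible, but nobody has shown it. Proteases could equally be clearing mature protein, with plasmids making enough to saturate them. Faster maturation is therefore no assured fix.

What I should plan around is the loss itself. In at least one Salmonella strain, AAV and LVA leave single copies unreadable even with a strong promoter. Going untagged would also mislead me, because stable mNeonGreen hides the ribosomal promoter's decline at stationary phase. With the slower ASV tag, that decline shows.

Since labs get conflicting results, I will grow three cultures each of untagged, ASV and AAV strains beside nonfluorescent cells, confirming the untagged signal first. For decay, I will add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, read fluorescence and OD600 every 10 minutes for three hours, and follow the tagged-to-untagged ratio.

I expect ASV to halve in about an hour, so fluorescence will trail the promoter, and ignoring that lag could reverse the order of events. I will start with mNeonGreen-ASV and allow for its measured decay before comparing the shutdown with the growth curve.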